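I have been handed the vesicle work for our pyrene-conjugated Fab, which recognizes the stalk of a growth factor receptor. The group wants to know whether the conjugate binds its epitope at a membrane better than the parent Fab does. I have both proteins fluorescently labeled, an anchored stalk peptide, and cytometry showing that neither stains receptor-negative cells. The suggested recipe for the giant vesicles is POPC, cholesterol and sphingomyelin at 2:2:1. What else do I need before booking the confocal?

I need a substitute for the glycocalyx, which probably keeps those cells clean. Bare vesicles can capture aromatic conjugates without any epitope, especially with cholesterol present, so I could mistake lipid binding for improved recognition. I'll start with 3 mol% DSPE-PEG2000, keeping the other lipids at 2:2:1. Using peptide-free vesicles and my working Fab concentration, I'll titrate from 0 to 5 mol% and take the lowest level where the conjugate's rim-to-background ratio matches the parent's. Then I'll make vesicles with peptide. That 3% rests on one Fab, so my titration decides.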